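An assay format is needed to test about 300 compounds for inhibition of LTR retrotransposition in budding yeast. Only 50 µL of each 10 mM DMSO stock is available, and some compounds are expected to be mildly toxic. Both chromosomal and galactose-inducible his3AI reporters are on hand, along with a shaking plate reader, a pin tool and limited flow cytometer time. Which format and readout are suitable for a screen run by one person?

I would use the galactose-inducible reporter in 96-well liquid cultures, then count His+ colonies in spots on SC-His agar. The chromosomal reporter gives too few events in such small volumes, and his3AI offers no fluorescence for cytometry.

Pregrow at 30°C in raffinose medium, maintaining plasmid selection. Dilute to OD600 0.1 in selective 2% galactose medium and add 150 µL per well to 1.5 µL of 3 mM compound, giving 30 µM in 1% DMSO. Making that working dilution takes just 5 µL of each stock. Four plates hold the library, with 16 wells each for DMSO, glucose-repressed and blank controls. Seal with breathable film, shake at 22°C for 24 hours, and repeat on another day with a different layout.

Read the OD, resuspend, and spot 10 µL of undiluted and tenfold diluted culture on well-dried glucose SC-His plates. Photograph after three days at 30°C. Use a multichannel pipette here, because pins transfer too few cells for reliable counts, and use the pin tool to check survival of diluted cultures on YPD. Before spending compound, run a control plate and adjust induction time and dilution to give 30 to 50 colonies per spot, well separated from the glucose controls.

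Score colonies per OD relative to each plate's DMSO median. A reasonable hit shows at least 70% inhibition in both runs while retaining 70% of control growth. Retest more toxic compounds at 3 and 10 µM, since they may still be selective. If counting proves too slow, time to outgrowth in liquid SC-His is an alternative, although it ties up the reader and confuses slow growth with inhibition.

Confirm hits with a dose series and proper viable counts, and check that an existing His+ isolate grows normally after the same treatment. Then test the best in 1 to 2 mL cultures of the chromosomal reporter at 20°C, which weeds out compounds that merely block GAL induction. Plate these directly in mid-exponential phase, giving slowed cultures time to match the DMSO control's doublings, because His+ frequency can fall with saturation or regrowth and distort the comparison. If colonies are scarce, add culture volume rather than time.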